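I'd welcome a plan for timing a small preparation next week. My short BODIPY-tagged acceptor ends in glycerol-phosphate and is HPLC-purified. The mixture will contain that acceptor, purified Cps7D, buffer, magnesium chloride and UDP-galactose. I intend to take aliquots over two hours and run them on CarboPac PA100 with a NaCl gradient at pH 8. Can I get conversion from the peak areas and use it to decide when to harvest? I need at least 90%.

Yes, the peak areas will give you conversion. This column hides extension when a short acceptor gains complete galactose/glycerol-phosphate repeats, because the earlier shift from galactose and the later shift from glycerol-phosphate roughly cancel. That requires both donors. Your mixture contains UDP-galactose and no CDP-glycerol, so the enzyme adds one galactose and stops. A single transfer gives a visible shift, and anion exchange is a suitable way to follow it.

1. Equilibrate the column in your starting eluent and set the detector for BODIPY. Inject the unreacted acceptor to establish its retention time.

2. Assemble the reaction with UDP-galactose in excess over acceptor, and start it by adding the enzyme. Hold it at your usual reaction temperature.

3. Withdraw equal aliquots at 0, 5, 15, 30, 60 and 120 minutes. Stop each one immediately by your normal method and remove the protein before injection.

4. Run every aliquot on the same gradient. Look for the product ahead of the acceptor, because adding neutral galactose moves a short acceptor earlier. As the reaction proceeds, this earlier peak will grow while the starting peak shrinks.

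5. Integrate both peaks. Each molecule carries one tag, so calculate percentage conversion as 100 × product area / (product area + remaining acceptor area).

6. Plot conversion against time and find the first sample that reaches 90%. If conversion is still climbing towards that value at two hours, continue the incubation and sample hourly until it gets there.

7. Set up the preparation with the same concentrations and temperature as the time course.

Stop the preparation at the first time that gave at least 90% conversion, run it on the same gradient, and collect and desalt the earlier peak as your galactosylated product.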